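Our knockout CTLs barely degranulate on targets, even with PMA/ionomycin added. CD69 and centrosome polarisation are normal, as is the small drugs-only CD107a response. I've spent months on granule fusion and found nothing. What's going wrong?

My best bet is poor integrin-mediated contact, with fusion itself fine. PMA/ionomycin bypasses TCR signalling, but the extra secretion on targets can still need integrins, and that's the part you've lost. CD69, centrosome polarisation and surface LFA-1 can all look normal.

Evidence for this is mixed and mainly from cultured mouse cells, so check it in yours. Measure CD107a at 90 minutes with no stimulus, drugs, targets and both, using 10 µg/mL LFA-1-blocking antibody or isotype. Blocked wild-type cells should resemble your knockout. If the targets lack ICAM-1, other integrins may do the job.

Run a flow conjugation time course too, since imaging good conjugates misses failed contacts. Mix differently labelled CTLs and targets 1:1, spin at 100 × g, incubate, fix in 2% paraformaldehyde and divide double positives by all CTLs. Then compare degranulation on peptide-MHC beads with and without ICAM-1 on the same bead. A lost boost implicates the LFA-1 pathway, so follow with ICAM-1 adhesion and talin recruitment.

If contact is intact, a centrosome can polarise while leaving its granules behind, as in AP-3-deficient CTLs. Fix conjugates at 5, 15 and 30 minutes and stain for granzyme B, gamma-tubulin and actin. Measure granule distance to the centrosome and synapse in about 50 conjugates per genotype, scored blind. If granules stay scattered, follow them with LysoTracker and look at dynein recruitment, Rab7 and RILP. Enlarged or sparse granules would point to biogenesis.

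They may also arrive but not reach the membrane, because cortical actin doesn't clear or the centrosome stops short of docking. Look face on for a central hole in the actin. If it's missing, titrate low-dose latrunculin after conjugates form, with wild-type cells alongside, since too much wrecks the synapse.

A small drugs-only response could conceal a partial fusion defect, so check that it's clearly above background and matches wild type in intensity over time. If contact, clustering and actin clearance are normal, use TIRF on anti-CD3 and ICAM-1 to see whether granules dock and then stall. I'd only return to fusion if they do, and would use re-expression of your gene to confirm whichever defect you find.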